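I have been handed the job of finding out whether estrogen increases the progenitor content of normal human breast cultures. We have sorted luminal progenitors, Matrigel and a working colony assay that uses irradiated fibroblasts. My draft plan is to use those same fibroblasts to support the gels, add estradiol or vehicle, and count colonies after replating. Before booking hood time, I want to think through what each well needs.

My control needs to stay near its starting frequency, and fibroblasts could nearly double that by themselves. They could hide most of estradiol's roughly twofold effect, so I will save them for the readout. Dense progenitors should persist alone.

After measuring input frequency, I will seed 50,000 cells on 50 µL of growth factor-reduced Matrigel in 96-well format, keeping everything phenol red-free. They get one week with 100 µg/mL bovine pituitary extract, then one without it in vehicle or 10 nM estradiol, each with and without 500 nM fulvestrant. I will compare colonies per epithelial cell plated, expecting fulvestrant to block any gain.

Spare gels get 48 hours in 5% charcoal-stripped serum medium, then 24 hours of hormone or vehicle before I measure PGR, GREB1, H19 and ESR1. I may sample treatment day seven too. PGR usually climbs, but I won't abandon cultures over flat PGR and TFF1 alone.

Since the evidence is slim and labs differ, I will check survival and run parallel wells with 200,000 feeders added.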